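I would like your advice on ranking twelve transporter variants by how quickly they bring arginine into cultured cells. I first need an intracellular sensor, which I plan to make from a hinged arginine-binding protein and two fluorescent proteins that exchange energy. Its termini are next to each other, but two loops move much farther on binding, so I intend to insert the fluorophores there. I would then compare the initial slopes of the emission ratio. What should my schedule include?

Put a comparison of sensor designs first, because a barely responsive sensor could make different transporters look alike. Energy transfer reflects fluorophore orientation as well as spacing. In ParM, which binds ADP, fusions at the adjacent termini give a modest but working sensor, and more bacterial screening candidates than insertions into loops that close by about 20 Å. Only a direct test will show which design suits your protein.

Build small terminal and loop libraries with the same fluorophore pairs. Screen equal numbers with and without arginine at constant pH, desalting the lysates so that bacterial arginine cannot saturate the sensors. Select clones whose donor and acceptor peaks repeatedly move in opposite directions. Purify them and retest beside a nonbinding mutant, correcting the assay if it responds.

Pursue insertions if they respond better, and otherwise keep the responding terminal fusions. Try three, five and seven residues in each linker, then titrate with arginine, competitors such as lysine, and mixtures. Recalibrate inside your cells, convert ratios to concentrations, and rank the transporters from those slopes.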